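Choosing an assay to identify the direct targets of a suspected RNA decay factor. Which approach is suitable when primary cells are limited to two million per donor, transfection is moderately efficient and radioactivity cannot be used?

I'd use eCLIP against the endogenous protein, with infrared or biotin detection of the complexes. It identifies direct RNA contacts without transfection or radioactivity. Two million cells is well below the standard input of about 20 million, so success depends on protein abundance and a good antibody. Pilot it at that input in a cell line, and consider irCLIP, which was designed for greater sensitivity, if libraries are poor.

Crosslink at 254 nm with 150 to 400 mJ/cm², titrate RNase I, and keep about 2% for a size-matched input. Aim for at least three donors, and use UMIs to assess library complexity. Pooling samples after barcoding reduces losses while preserving donor identity.

Binding alone doesn't establish decay, so pair this with SLAM-seq after depletion, using additional donors if necessary. Cas9 RNP electroporation or sorting siRNA-transfected cells helps overcome moderate delivery. Start around 100 µM 4-thiouridine, check toxicity, and sample as soon as the protein is depleted. RNAs that are both bound and stabilized are your best direct targets.

If there is no usable antibody, a TRIBE or STAMP editing fusion works with small numbers of sorted cells, although rapidly degraded targets can be missed. If the protein is too scarce for CLIP, map binding in a related cell line and validate the best candidates in primary cells by crosslinked RIP-qPCR.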